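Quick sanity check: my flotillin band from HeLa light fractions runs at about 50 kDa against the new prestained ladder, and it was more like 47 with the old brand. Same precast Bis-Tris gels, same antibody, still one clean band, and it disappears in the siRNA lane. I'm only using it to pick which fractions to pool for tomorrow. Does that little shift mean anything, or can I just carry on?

You can carry on. A shift from 47 to 50 kDa is well within the usual disagreement between prestained ladders, because the attached dyes change how the marker proteins migrate and each manufacturer calibrates them differently. Flotillin is expected at about that size, and a single band that disappears with siRNA is much better evidence of identity than its position against a marker.

Pool the fractions where the flotillin signal peaks, as you planned, and note the ladder brand with the blot so the difference doesn't puzzle anyone later. If you quote a size, use the new ladder's chart for Bis-Tris gels with your running buffer, MES or MOPS, since the apparent weights printed for Tris-glycine gels can differ by a few kDa.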